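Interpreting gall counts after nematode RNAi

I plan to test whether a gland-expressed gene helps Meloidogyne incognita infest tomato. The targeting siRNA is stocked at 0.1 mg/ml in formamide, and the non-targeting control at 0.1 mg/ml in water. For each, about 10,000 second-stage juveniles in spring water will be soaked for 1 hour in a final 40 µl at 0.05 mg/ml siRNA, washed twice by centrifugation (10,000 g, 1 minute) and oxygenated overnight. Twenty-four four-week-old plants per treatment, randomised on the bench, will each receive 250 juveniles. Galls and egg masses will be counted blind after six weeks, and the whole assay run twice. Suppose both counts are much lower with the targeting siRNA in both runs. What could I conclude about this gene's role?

The two siRNAs are in different solvents. Going from 0.1 to 0.05 mg/ml means that stock makes up 20 µl of the 40 µl soak, so the targeting group spends an hour in 50% formamide, roughly 12 M, while the controls receive none.

Could that soak harm the juveniles regardless of silencing? Very probably. Formamide is a small, penetrating denaturant, and at this concentration it also imposes severe osmotic stress. Many juveniles are likely to be killed or left unable to find and enter roots. Washing and overnight oxygenation remove the solvent but cannot be expected to reverse the damage. Fewer infective juveniles would give fewer galls and egg masses, exactly the result you would attribute to RNAi. Randomisation, blind counting and a second run do not help, because the solvent accompanies the targeting siRNA every time.

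You could therefore conclude nothing about the gene's role from this result, only that the targeting preparation reduced infestation.

Remake the targeting siRNA in water, or precipitate it, wash it and redissolve it, so that both soaks are identical apart from sequence. Adding 50% formamide to the control would probably just disable both groups. Before inoculating, check that survival and motility are comparable, apply equal numbers of active juveniles, and confirm knockdown by RT-qPCR. If counts still fall, ideally with a second independent siRNA too, that would support a role in parasitism.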